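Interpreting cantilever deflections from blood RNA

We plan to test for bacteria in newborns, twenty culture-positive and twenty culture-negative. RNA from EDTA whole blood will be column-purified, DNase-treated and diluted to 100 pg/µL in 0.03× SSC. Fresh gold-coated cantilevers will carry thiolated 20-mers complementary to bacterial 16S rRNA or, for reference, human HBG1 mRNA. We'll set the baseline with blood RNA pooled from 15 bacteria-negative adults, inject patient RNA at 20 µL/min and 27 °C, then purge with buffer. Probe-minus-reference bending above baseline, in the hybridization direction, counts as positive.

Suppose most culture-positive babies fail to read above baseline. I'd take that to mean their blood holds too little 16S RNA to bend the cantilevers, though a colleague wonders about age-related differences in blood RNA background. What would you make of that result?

Subtracting the reference removes bending that both cantilevers share, so general age differences in RNA, such as microRNA levels, should largely cancel. That only works if the reference has no specific target that differs between patient and baseline.

Here it does. HBG1 encodes gamma-globin, part of fetal hemoglobin. Its mRNA, along with the nearly identical HBG2 transcript, is among the most abundant in newborn whole blood but is scarce in adults. The reference will therefore hybridize far more with the babies' RNA than with the adult pool. This drives probe-minus-reference bending below baseline and could easily swamp the signal from the much rarer bacterial RNA. I'd expect the culture-negative babies to read below baseline too, with the shift visible in the raw reference traces.

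Your colleague is right, and the result cannot show that there is too little 16S RNA, because the reference would mask it. Replace HBG1 with a scrambled probe lacking human or bacterial targets, set the baseline with separate uninfected newborns, and retest.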